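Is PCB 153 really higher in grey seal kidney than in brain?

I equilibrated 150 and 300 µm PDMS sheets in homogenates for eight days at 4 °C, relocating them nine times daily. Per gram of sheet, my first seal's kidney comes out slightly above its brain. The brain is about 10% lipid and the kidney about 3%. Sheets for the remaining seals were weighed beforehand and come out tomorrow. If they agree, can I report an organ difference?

You can't yet, because a small gap could come from lipid absorbed by the sheets, which adds PCB to the extract. You might expect that to favour brain, but uptake doesn't scale with lipid content. Plan on kidney sheets gaining around 0.6% and brain sheets half that. This alone would raise your ratio by about 7%, and your absolute kidney values by about 15%.

Tomorrow, before extracting anything, do the following.

1. Wipe each sheet, dip it in water, dry it and put it back on the microbalance.
2. Divide its added weight by its original mass, m, to get f. Never substitute another organ's value.
3. Compute C = A/[m(1 + Kf)], with A the blank-subtracted amount and K the lipid/PDMS coefficient for PCB 153. Use 23 only if you lack a specific value.
4. Confirm equilibrium by checking that both thicknesses agree after correction.

Then see whether kidney still exceeds brain within each seal. Those typical gains are poorly pinned down, and individuals can go the other way, so rely on your own weights, with blanks and replicates to gauge noise.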